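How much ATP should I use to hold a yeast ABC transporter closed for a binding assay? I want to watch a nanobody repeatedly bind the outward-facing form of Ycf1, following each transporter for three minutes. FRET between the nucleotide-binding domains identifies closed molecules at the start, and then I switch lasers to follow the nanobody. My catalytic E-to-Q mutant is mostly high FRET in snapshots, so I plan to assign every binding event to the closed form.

Use 5 mM Mg-ATP with saturating substrate, but check persistence before assigning those events. A molecule alternating between thirty seconds closed and eight open looks about 80% closed, yet almost never stays closed for three minutes. E-to-Q does not necessarily slow reopening.

Collect long FRET traces of the mutant, wild type with 1 mM vanadate, and plain wild type. Compare both occupancy and bleaching-corrected closed lifetime, τ, since vanadate can leave transporters largely open. Pick a trap that clearly outlasts plain wild type and makes exp(−180/τ), with τ in seconds, acceptably high. Otherwise, monitor FRET throughout and score only closed intervals.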